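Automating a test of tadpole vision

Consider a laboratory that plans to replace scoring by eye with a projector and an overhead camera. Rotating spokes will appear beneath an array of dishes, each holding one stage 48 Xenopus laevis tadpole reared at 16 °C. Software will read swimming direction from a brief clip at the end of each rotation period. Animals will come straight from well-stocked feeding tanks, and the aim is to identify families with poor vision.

A camera cannot assign a swimming direction to an animal that stays still. In the manual test, which uses rotating triangles, satiated tadpoles often swim too little to be scored. This is known from everyday use rather than controlled experiments. Fullness may lower activity, and a momentary observation could also miss animals that swim on and off. A brief clip runs the same risk, and software that counts every nonfollower as a failure could make a sighted family appear blind.

Withholding food for 24 hours works for the triangle test at this stage and temperature. With spokes and individual dishes, treat it as the starting point and confirm it as follows.

1. Split a normally sighted clutch. Leave half without food for 24 hours, and feed the others just before testing.
2. Run several dishes from each half at the same time of day, in clean 0.1× Marc's Modified Ringer's solution.
3. Borrow the manual timing. Rotate at 18 degrees per second, score after 15 minutes, reverse, and score after another 15.
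4. Have the software report clockwise, counterclockwise or other, with motionless animals identifiable within the last category. Average the two phases.
5. Calculate the fraction that swim separately from the fraction of swimmers that follow. The first shows whether the preparation yields scorable animals, and the second bears on vision.
6. Measure a blind baseline on the new apparatus. With triangles, roughly two in five blind tadpoles go with the pattern, compared with about four in five sighted ones, but those values may shift with the design.

Animals going on to shock-based color-avoidance training need food directly before and throughout it, since experience shows that hungry tadpoles fail to learn. For the vision screen, adopt the fast if it yields more swimmers without evident harm, retain feeding if it does not, and put every family on the same schedule.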